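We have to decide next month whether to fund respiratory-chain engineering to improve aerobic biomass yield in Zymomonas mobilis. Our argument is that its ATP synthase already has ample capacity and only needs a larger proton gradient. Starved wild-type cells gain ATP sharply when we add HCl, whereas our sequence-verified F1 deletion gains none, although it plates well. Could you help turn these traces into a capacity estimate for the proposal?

I would hold the estimate until you know whether that starved mutant can make ATP from sugar. Deleting F1 can compromise substrate-level production as well, which neither sequencing nor plating would reveal. Meanwhile, cells lacking FO can handle glucose normally and retain part of the acid response. Your comparison could thus promise more synthase capacity than exists. These observations rest on little evidence and have no established mechanism, so check them directly.

First, assemble wild type and both deletions, confirming that every wild-type copy is gone, because Zymomonas carries multiple genome copies. Keep aeration equal and the medium near pH 6 to accommodate the mutants.

Second, hold the cells without substrate for about three hours at 30 °C. Use pH 6.9 buffer containing 100 mM potassium phosphate and 2 mM magnesium sulfate.

Third, switch to 10 mM phosphate and run three treatments from each starved suspension: 5 mM glucose, a mock, and HCl titrated for a 3.5-unit decrease.

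Fourth, record fold changes and absolute ATP per biomass. Obtain each response, R, by subtracting the mock's change from baseline from the treated sample's change.

Fifth, judge the mutants on glucose. A response well under wild type's disqualifies that strain as a blank. For a normal responder, R(wild type) − R(mutant) after acid is your provisional synthase-dependent amount. Label whatever rise the mutant retains as unexplained. Should both fail, leave the number out.

Sixth, compare ATP hydrolysis in washed membranes, adding a wild-type sample incubated with 100 µM DCCD for 30 minutes. This checks for remaining F1 activity, though it cannot demonstrate synthesis.

If the deadline comes first, say that your traces are consistent with synthase activity but do not exclude general metabolic impairment. Even a validated acid response cannot establish oxidative phosphorylation in growing cultures, so the funding case will need separate evidence for that.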